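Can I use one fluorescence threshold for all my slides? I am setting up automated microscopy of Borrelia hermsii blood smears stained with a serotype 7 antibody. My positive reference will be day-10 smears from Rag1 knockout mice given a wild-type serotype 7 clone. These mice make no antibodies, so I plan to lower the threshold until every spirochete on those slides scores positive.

That could make other serotypes score positive. B. hermsii switches spontaneously, so variants accumulate beside the founder even without antibodies. Expect most day-10 populations to be mixed, although this extrapolates from limited evidence in cultures from SCID mice. Some dim cells may be true negatives.

Use earlier smears. Day 3 is a reasonable start, but support for undetectable switching then comes from immunocompetent mice. Check serial samples by amplifying the vmp expression locus and comparing digests and traces with the inoculum. Set your threshold using a day without extra bands or overlapping peaks.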